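When two lines of evidence have the same vulnerability, counting them separately exaggerates our certainty. For example, RNA interference and somatic CRISPR disable fly genes differently, but both may be judged by whether the animals sicken. Unrelated side effects can possibly satisfy that test twice, making a dispensable gene seem essential. An inherited null mutant supplies evidence free of those side effects.

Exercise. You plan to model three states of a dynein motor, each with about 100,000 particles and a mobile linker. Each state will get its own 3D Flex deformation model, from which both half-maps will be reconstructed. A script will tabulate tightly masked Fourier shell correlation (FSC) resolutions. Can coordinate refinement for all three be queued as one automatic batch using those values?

Solution. Each tabulated value treats two related results as separate evidence, so an error common to both would go unchallenged. The half-maps correspond to the two fly experiments, although here the connection is a shared calculation, which may correlate their noise. Masking can hide the symptom, so the batch could refine against unreliable detail without warning. The counterpart of the null mutant needs no new specimen, only a reconstruction made without the deformation model.

Schedule a decision for each state, since states from one dataset can behave differently. Run a gold-standard focused refinement and compare unmasked FSC curves through Nyquist. Where the flexible curve is clean and the density improves, refine to local resolution. Where it alone shows a high-frequency bump or plateau, suspect overfitted background noise. For that state, use the flexible map only for the linker, filtered well short of the anomaly, and queue the full model against the focused map.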